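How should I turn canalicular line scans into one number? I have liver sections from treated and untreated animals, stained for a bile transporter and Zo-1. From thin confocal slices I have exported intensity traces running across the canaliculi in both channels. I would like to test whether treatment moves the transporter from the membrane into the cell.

**Best answer:** Divide the transporter signal at the junctions by that in nearby cytoplasm, leaving out the center. Use traces with two equally bright Zo-1 peaks. Summing both sides, let M cover 0.5 µm centered on each peak, N the next 0.5 µm outward, and F a 1 µm window deeper in. M/(N + F) falls with retrieval.

Center ratios and inside/total fractions understate differences, probably because a thin slice crosses open lumen in some places and microvilli in others. A dark middle therefore need not mean transporter loss.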